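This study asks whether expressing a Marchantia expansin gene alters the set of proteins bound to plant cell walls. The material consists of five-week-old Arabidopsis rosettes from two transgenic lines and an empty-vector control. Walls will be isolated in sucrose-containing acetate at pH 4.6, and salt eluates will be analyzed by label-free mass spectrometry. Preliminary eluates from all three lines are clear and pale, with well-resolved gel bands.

Sample preparation will follow the standard Arabidopsis procedure. Severe phenolic browning is a concern when Marchantia thalli are disrupted in acid, where DTT is insufficient and 10 mM TCEP should accompany 20 mM DTT and PVPP from the outset. Here, Marchantia supplies only a gene. The tissue is Arabidopsis and every line already extracts cleanly, so TCEP will not be added. Calcium chloride and lithium chloride eluates will be pooled, desalted and digested. Normalized protein abundances in each line will then be compared with the control, with correction for multiple testing.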